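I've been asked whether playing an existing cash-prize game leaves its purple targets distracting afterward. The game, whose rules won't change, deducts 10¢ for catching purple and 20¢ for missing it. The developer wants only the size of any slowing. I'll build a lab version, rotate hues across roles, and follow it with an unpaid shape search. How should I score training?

Purple might be conspicuous anyway, but rotating the hues takes care of that.

These rules do make one loss the means of avoiding a bigger one, which can reinforce the supposedly penalized act. Catching purple saves 10¢, and that probably contributes to any capture. If I were asking whether a color that is costly to attend to captures attention, I'd need probabilistic losses on correct responses, zero for misses, equated correct counts and a check for withholding.

But the developer is asking what these particular rules do. Slowing caused by relative reward is still slowing caused by the game, and removing that incentive would measure a game that nobody plays.

I'll copy the scoring as it stands, with 10¢ off for a catch and 20¢ off for a miss, keep the game's target frequencies, and report the slowing with its confidence interval.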